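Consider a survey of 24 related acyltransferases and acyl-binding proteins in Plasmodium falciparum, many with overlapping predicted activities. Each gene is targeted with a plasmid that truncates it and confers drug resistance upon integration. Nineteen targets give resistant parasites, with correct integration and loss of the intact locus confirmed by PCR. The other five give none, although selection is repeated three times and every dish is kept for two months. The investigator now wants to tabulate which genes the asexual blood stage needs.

Selection-linked disruption can fail even when the parasite does not need the gene. Repetition guards against chance, but a poor construct or awkward locus affects every dish. Allow for roughly one dispensable gene in six to fail. That figure rests on limited evidence, so estimate your own from known dispensable targets where possible.

If p is the fraction of essential genes, f is the failure rate among dispensable genes, and essential genes always fail, then:

P(essential | failure) = p / [p + (1 − p)f].

With f = 1/6, this is about one quarter at p = 0.05 and four fifths at p = 0.4. In a redundant family, "likely essential" can therefore be wrong for most failures.

1. Compare the failures with f times the number of targets. Here about four would arise with no essential genes, so all five could be technical.
2. Label each "Undetermined (no integrants recovered)".
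3. Search for verified knockouts. List transposon predictions separately and treat knockdowns cautiously, since either can disagree with a knockout.
4. Test the remainder conditionally, for example by DiCre excision of an indispensable domain. Confirm excision by PCR and protein loss where detectable, then follow growth against mock-treated controls for about four cycles.
5. Assign "Essential" only if verified inactivation stops proliferation. Ideally, confirm with independent clones or a second method, such as knocksideways for proteins outside the secretory pathway.
6. Assign "Dispensable in vitro" if a verified mutant keeps proliferating. State whether the evidence is disruption or conditional knockout, and report growth separately, because viable mutants may be slow.
7. Keep untested failures undetermined and out of the essential count.

These labels describe asexual growth under the culture conditions used. A dispensable gene may matter in another stage or once its relatives are lost.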